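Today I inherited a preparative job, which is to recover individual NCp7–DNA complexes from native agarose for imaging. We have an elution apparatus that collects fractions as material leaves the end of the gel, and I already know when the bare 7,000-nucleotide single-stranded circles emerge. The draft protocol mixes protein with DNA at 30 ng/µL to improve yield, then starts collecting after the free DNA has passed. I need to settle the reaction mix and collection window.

That window would discard what I want. Circles individually compacted by NCp7 travel faster than bare ones, so I must start collecting before free DNA emerges. Late material is likely to be fused aggregates, which the concentrated mix encourages even at the correct ratio. I will drop to 1 ng/µL DNA with about 0.35 µM protein, roughly one per nine nucleotides, in 100 mM NaCl and 1 mM magnesium. I cannot predict the exact elution time, so I will collect broadly on the first run and check early fractions for single particles by atomic force microscopy.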